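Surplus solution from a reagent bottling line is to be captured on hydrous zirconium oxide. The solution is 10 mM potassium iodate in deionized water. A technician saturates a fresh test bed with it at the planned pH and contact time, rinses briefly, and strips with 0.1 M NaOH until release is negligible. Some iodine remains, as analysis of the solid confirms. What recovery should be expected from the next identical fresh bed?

Bound iodate, B, divides into a released amount, E, and a residue, S. Conservation gives B = E + S, so recovery is R = E/B = 1 − S/B.

Because S depends on loading conditions, a ratio obtained with concentrated pure iodate would tend to understate recovery from dilute, sulfate-bearing water. Here, however, the concentrated pure solution is the working feed, and the test reproduces its loading. The ratio therefore transfers directly. Calculate B as iodate fed minus iodate passed, divide E by it, and use that recovery for the next bed's first cycle, shortfall included.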